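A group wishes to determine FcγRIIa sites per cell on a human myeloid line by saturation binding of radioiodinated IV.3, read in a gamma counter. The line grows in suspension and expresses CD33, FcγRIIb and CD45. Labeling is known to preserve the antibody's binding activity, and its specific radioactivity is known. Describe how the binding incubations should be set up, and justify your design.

Model answer: Damage from iodination would normally be the first concern, but the labeled antibody is stated to retain its activity.

The design must instead allow for a probe being taken to high concentration in the presence of two closely related proteins. A probe that binds one tightly and the other weakly occupies more of the second as its concentration rises. Both interactions are specific, so excess unlabeled probe displaces both, and the customary nonspecific control fails to distinguish them.

In this assay IV.3 may bind FcγRIIb alongside FcγRIIa, so the maximum binding would overstate IIa. The evidence comes from flow cytometry, where laboratories have obtained mixed results, so the effect must be tested in this line and format.

Every measurement tube should have its IIb occupied beforehand. Hold washed cells on ice with azide and add a commercial human Fc block, after confirming that it does not reduce specific detection. Add unlabeled anti-FcγRIIb clone 2B6, starting at 10 µg/mL for about 15 minutes. The aglycosylated N297Q variant is used so that its own Fc has little tendency to engage the receptors. Add labeled IV.3 without washing, allow binding to plateau, and wash cold. Validate the block at the highest IV.3 concentration with purified B cells, which should fall to near background, and monocytes, which should not change. Finally, run a parallel curve without 2B6 to estimate the inflation, and report sites from the blocked curve.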